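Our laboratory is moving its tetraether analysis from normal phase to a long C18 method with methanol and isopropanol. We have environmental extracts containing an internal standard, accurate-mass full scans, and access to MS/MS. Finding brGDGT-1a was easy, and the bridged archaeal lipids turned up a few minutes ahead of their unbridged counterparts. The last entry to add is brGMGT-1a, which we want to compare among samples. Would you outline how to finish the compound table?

A table completed by analogy with the archaeal lipids could report brGMGT-1a as absent, or list brGDGT-1b under its name. Those two compounds share a formula, and the early elution of bridged isoprenoids does not carry over to this branched one. Expect brGMGT-1a slightly later than brGDGT-1a, potentially split into maxima about 0.4 and 0.7 minutes behind it.

Complete the entry in this order.

1. Assign brGDGT-1a, [M+H]⁺ 1022.010, as the retention reference.
2. Enter 1019.994 for the target and give priority to the first minute after the reference apex. Include the region under the reference's tail. Review the whole chromatogram afterwards so that other candidates are not overlooked.
3. Set the mass tolerance to around 3 ppm. These lipids can overlap in time, and only about 9 ppm separates the target's second carbon-13 isotope peak from the reference ion.
4. Make MS/MS a condition of accepting any peak. An unbridged brGDGT sheds one whole alkyl chain easily, whereas a bridged molecule resists doing so. This distinguishes isomers that accurate mass cannot.
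5. While the normal-phase method is still available, analyse a characterised extract with known brGMGTs on both systems. Use the distributions to test your assignments, and enter the offsets you measure.
6. Have the software total both confirmed peaks across the proton, ammonium and sodium adducts that are present, then divide by the internal standard. Do not transfer isomer labels from the old method.

Describe the output as normalised responses suitable for comparing samples. Converting it into true proportions of different compounds takes response factors.

Treat the starting offsets as provisional, since the evidence covers only one reversed-phase method. Column, gradient and isomer composition may all alter the pattern, and brGMGTs with additional methyl groups must be verified individually.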